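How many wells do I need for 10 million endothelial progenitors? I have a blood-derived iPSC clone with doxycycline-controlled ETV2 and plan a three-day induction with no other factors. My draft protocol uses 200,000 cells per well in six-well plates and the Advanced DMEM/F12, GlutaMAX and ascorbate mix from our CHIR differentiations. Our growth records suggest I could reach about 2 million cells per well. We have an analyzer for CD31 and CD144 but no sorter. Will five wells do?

A quick answer of five wells would count every harvested cell as endothelial. With ETV2 alone in your medium, expect only around a third to carry both markers, and you have no sorter to remove the rest.

Change to plain DMEM/F12. The Advanced formulation has insulin built in, and insulin reduces purity. That is not the entire story, because mTeSR contains insulin too and performs somewhere between the two. The price of plain medium is a net loss of cells, so your growth records will not apply and you need about ten times your planned seeding.

1. On the day before induction, plate 2 million single cells per well on Matrigel in mTeSR plus 10 µM Y-27632.
2. Check 24 hours later that they almost cover the surface, then rinse off the mTeSR.
3. Feed plain DMEM/F12 plus 1 µg/mL doxycycline. Do not add serum, growth factors or insulin-containing supplements such as ITS and regular B-27.
4. Refresh it on each of the following two days.
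5. Collect with Accutase at 72 hours, count viable cells and stain. You are looking for upwards of 95% CD31+CD144+.
6. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded.

The number of wells is then 10 million ÷ (yield × cells seeded per well), rounded up. If your yield turned out to be 0.5, for example, you would need ten wells at 2 million each. Experience covers very few lines, so get your own figure from three independent runs at 1, 2 and 3 million per well.

If starting cells are scarce, expand after induction. Two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 can give a few cells per starting stem cell. Do not apply that gain to the day-three harvest.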